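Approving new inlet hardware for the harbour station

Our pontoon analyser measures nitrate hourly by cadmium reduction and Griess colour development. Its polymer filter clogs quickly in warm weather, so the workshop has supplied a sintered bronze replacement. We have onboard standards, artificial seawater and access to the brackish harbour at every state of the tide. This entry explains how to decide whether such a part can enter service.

An approval based on standards alone could pass an inlet that makes harbour readings 20–90% too low. Bronze releases copper, which estuarine thiols and chloride apparently stabilise as Cu(I). This is thought to break down the diazonium intermediate needed for colour.

1. Collect fresh harbour water spanning the tidal salinity range. Clean solutions, with or without added Cu(II), can hide the fault.
2. Divide each sample between the candidate and an all-plastic inlet, and measure replicates. Reproduce the hourly pause, because copper accumulates in standing water.
3. Calculate percentage bias as 100 × (candidate/plastic − 1) at each salinity, since losses tend to worsen in saltier water.
4. Repeat with nitrate in artificial seawater containing 8 mg/L glutathione. This thiol mimics the estuarine effect, and humic acid is no substitute.
5. Refuse any part whose bias exceeds replicate scatter. Make no exception because the column is copperised, as the underlying cadmium should keep that coating from dissolving.
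6. Default to polymer filters, plastic guards and more frequent replacement, because even a nearby copper guard may contaminate the sample.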